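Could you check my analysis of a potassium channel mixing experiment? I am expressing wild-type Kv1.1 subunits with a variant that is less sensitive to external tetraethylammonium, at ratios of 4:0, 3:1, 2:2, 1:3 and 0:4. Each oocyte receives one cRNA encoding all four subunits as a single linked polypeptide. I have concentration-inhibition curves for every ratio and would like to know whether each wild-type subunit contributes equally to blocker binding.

You can use those ratios as written. Nominal ratios become unreliable when separately encoded subunits compete for places in a channel. For example, human BK β2 masks mouse β3a after equimolar injection, so that pair requires a β3a excess and a fitted incorporation factor. Your four subunits are translated as one chain, which sets their proportions. There is no competition between cRNAs to calibrate.

Proceed with the standard analysis.

1. Subtract leak, and divide each current by the unblocked current at the same voltage. Confirm recovery after washout.
2. Fit each oocyte with I/I0 = 1/(1 + C/Kd), where C is the blocker concentration.
3. Calculate binding energy as ΔG = RT ln(Kd/1 M).
4. Plot ΔG, with its uncertainty, against the number of wild-type subunits, m.

Equal, additive contributions predict the straight line ΔG(m) = (m/4)ΔG(4) + (1 − m/4)ΔG(0). Look for systematic departures among the three intermediate constructs. As with any linked construct, check that the protein is full length and that each inhibition curve has a single component before interpreting a departure.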